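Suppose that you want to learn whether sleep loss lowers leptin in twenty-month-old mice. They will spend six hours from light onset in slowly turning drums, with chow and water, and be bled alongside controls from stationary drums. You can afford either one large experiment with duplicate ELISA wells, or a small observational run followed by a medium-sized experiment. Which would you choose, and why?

Model answer: The method removes one thing, rest, by adding another, activity, and the outcome reflects the body's stores. Wherever an intervention alters spending, stores depend on whether income follows, which mere availability cannot guarantee. The resulting bias doesn't shrink with sample size.

Leptin falls with fasting and rises with feeding. Walking mice that eat too little could therefore seem to confirm the hypothesis, while heavy eaters could mask a true fall. Young males kept awake by handling can lose some 5% of their weight with food present, although laboratories report anything from unchanged to more than doubled intake. Whether old mice in drums do likewise must be established locally.

The staged option is better, provided that its first run tests for this confounding of sleep with energy balance. It should record food consumed, net of spillage, and each animal's weight change from two baseline readings at the bleeding hour. Increased eating means that the main experiment needs matched intake or food withdrawal in both arms, though it is no proof against a deficit. Lost weight means that pair-feeding is insufficient. I would then add a sleeping arm fasted to the same loss, and consider supplemented drum mice with diet-matched sleepers, verifying that the supplement really holds their weight.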